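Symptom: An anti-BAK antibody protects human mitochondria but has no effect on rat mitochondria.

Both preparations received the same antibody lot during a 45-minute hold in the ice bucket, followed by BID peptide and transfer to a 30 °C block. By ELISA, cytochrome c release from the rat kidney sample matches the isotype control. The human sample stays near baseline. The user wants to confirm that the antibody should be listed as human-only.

Possible cause: Rat BAK may bind too slowly in the cold, perhaps because a loop has to shift to uncover the epitope. Once peptide is present, activation can remove that epitope before the antibody attaches. Protection of the human sample does not exclude this.

Remedy: Move the warming step ahead of the peptide.

1. Hold mitochondria of each species with 0.1 mg/mL antibody at 30 °C for an initial 30 minutes. Keep duplicates on ice.
2. Remove aliquots for a native gel, then add peptide and assay as usual. Better protection should accompany a more complete BAK shift.
3. Check for heat-induced leakage in equally warmed, peptide-free tubes, with and without antibody.
4. For incomplete blocking, allow more time until the shift stops increasing, then raise the dose.

Reporting: List reactivity together with the pre-incubation temperature. The present result is inconclusive.

Limits: This remedy is known from just one antibody, 14G6, on mouse BAK, so rat needs its own test. It will fail if the epitope is absent or the mitochondria deteriorate when warm.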